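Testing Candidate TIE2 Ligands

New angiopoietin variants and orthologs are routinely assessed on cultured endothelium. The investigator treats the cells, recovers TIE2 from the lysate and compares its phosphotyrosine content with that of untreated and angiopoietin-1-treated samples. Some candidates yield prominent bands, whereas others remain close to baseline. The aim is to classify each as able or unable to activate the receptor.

Candidates near baseline require imaging before classification. Weak or poorly oligomerized angiopoietins may phosphorylate only a minor junctional population of TIE2, which whole-cell averaging obscures. Stimulate confluent cells for an hour, then fix and label both phospho-TIE2 (Tyr992) and total TIE2. Define cell-cell borders independently of the phospho signal and calculate the background-corrected ratio of phosphorylated to total receptor within them. A consistent elevation over vehicle in at least three independent experiments indicates agonism, even with an unchanged blot. Because validation covers few ligands, check specificity with soluble TIE2.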